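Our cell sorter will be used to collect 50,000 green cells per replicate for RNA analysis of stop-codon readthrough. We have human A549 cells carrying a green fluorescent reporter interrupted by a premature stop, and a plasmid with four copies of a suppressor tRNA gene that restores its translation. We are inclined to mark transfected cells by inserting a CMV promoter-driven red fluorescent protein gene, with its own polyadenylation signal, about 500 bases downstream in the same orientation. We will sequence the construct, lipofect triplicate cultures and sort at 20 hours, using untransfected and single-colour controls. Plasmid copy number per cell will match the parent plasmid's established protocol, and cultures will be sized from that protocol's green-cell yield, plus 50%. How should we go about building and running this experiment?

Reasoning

To enter your green gate, a cell must take up plasmid, make enough suppressor tRNA and accumulate enough full-length reporter within 20 hours. Your culture sizes assume that the modified plasmid will accomplish this about as often as its parent. A 50% surplus is used up if the green fraction falls by just one third.

Red fluorescence spilling into the green channel should be handled by your single-colour controls. A larger plasmid may transfect somewhat less well, but adding roughly 1.5 to 2 kilobases at matched copy number will probably cost less than your margin. The repeated tRNA genes could recombine during cloning, but sequencing across the array will reveal that.

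What sequencing cannot show is whether those genes remain equally active. They are transcribed by RNA polymerase III, and you would be placing a very strong polymerase II enhancer and promoter only 500 bases away. That can alter local protein binding, chromatin and supercoiling. Pointing CMV away from the array offers limited protection, because the plasmid is circular and polymerase II can continue for kilobases beyond a polyadenylation signal. Suppressor tRNA must compete with release factors at the premature stop, so reduced production could push many cells below your gate. You could see plenty of red cells, yet collect too few green ones, skewed towards those with the heaviest plasmid loads. I cannot be sure this interference will occur, but it is plausible enough that I would not rely on the parent's yield. You also gain little from the insertion, since green fluorescence already identifies cells with working suppressor.

I would leave the tRNA plasmid unchanged at its established dose and supply the red marker on a separate plasmid, at about a tenth of the DNA. Lipofection usually delivers both to the same cells. Run one small 20-hour pilot with that mixture, then size the triplicates from its measured green yield, adding your 50% allowance.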